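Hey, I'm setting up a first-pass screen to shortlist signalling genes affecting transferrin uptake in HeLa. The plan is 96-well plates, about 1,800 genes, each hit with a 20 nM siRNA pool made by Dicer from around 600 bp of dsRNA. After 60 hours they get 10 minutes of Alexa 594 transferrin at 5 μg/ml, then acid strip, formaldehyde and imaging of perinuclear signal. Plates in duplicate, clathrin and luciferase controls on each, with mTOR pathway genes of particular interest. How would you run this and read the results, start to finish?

With any RNAi screen I'd wonder about off-target silencing, but dicing works in your favour. Each pool spreads 20 nM across many different siRNAs, all sharing the intended target, while their individual seed effects are heavily diluted. That's good enough for a shortlist, including the mTOR genes, so I'd keep your design.

First, use a pilot plate to confirm that clathrin knockdown cuts uptake strongly, by very roughly 70% or more, and separates cleanly from luciferase. Reverse-transfect at a density that leaves cells subconfluent at 60 hours. With 80 genes per plate, you'll need about 46 plates including duplicates. Scatter the controls and scramble gene positions between copies if you can.

On the day, serum-starve for about 30 minutes, give the 10-minute pulse at 37°C with consistent timing, then chill, acid strip, wash and fix. Stain nuclei and image a few hundred cells per well at fixed, unsaturated exposure.

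Take each well's median background-subtracted perinuclear intensity and calculate robust z-scores within plates, checking heat maps for position effects. Repeat plates whose controls fail, and flag wells with heavy cell loss.

Shortlist genes scoring beyond about ±2 in the same direction in both duplicates, ranked by effect size. Low scores mean less perinuclear transferrin accumulation and high scores mean more. Take the strongest hits, especially mTOR pathway members that form a coherent pattern, into routine confirmation with a non-overlapping pool and a knockdown measurement.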